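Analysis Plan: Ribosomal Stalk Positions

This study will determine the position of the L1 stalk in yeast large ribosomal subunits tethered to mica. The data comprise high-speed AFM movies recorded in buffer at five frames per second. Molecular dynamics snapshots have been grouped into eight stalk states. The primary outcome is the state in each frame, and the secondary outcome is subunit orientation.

Subunit motion between lines distorts contours, so static whole-image matching could misassign stalks even with known tip geometry and bounded tilt. We will therefore simulate scans linewise, applying independent Gaussian pose offsets large enough to span the observed distortion. A joint classifier and denoiser will learn from these scans, their state labels and their clean counterparts. States will be fixed first, and orientation will follow from fitting the assigned central structure to the denoised frame. Because experimental support is limited, we will check held-out trajectories and compare occupancies with independent evidence.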